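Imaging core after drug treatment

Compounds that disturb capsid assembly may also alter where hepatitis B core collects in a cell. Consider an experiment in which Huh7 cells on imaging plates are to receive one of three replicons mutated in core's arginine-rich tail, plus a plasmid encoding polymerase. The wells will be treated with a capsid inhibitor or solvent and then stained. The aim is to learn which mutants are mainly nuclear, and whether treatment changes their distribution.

Settle the polymerase dose before adding any drug. The tail's coding region overlaps the polymerase gene, and most tail mutants fail to replicate alone, so it is tempting to use whichever dose restores the most DNA synthesis. In Huh7 cells, though, added polymerase is described as tending to reduce the share of cells with mainly nuclear core, with an excess weakening accumulation more than a low dose does. A nuclear mutant could then look cytoplasmic before treatment even begins.

Proceed as follows.

1. Choose a starting polymerase mass below 0.2 times the replicon mass. With 250 ng of replicon, this means less than 50 ng. Other ratios may serve equally well. A strong nuclear phenotype has remained visible in this range, but subtle ones carry no such assurance.
2. Transfect fixed amounts of a known nuclear mutant and of wild type, each with and without that dose. Equalize total DNA with empty vector.
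3. Fix all wells at the time planned for the drug experiment, stain with a single antibody, and score under coded labels. Divide the number of mainly nuclear cells by the number of core-positive cells.
4. Compare core levels by Western blot of parallel wells. Bring them into line before interpreting a difference, and check the three test mutants in the same way.
5. Keep the dose if the nuclear share holds for both constructs. If it declines for either, lower the dose and repeat.

The wild-type wells also supply the baseline. Normal core can be substantially nuclear in this line, particularly soon after transfection or when little is expressed. Incomplete DNA synthesis is no reason by itself to raise the dose, since the altered tail may be responsible.

Run the final plate at the checked dose, giving every construct both drug and solvent, with and without polymerase. Record a mutant as cytoplasmic under a treatment only when the corresponding well without polymerase agrees.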